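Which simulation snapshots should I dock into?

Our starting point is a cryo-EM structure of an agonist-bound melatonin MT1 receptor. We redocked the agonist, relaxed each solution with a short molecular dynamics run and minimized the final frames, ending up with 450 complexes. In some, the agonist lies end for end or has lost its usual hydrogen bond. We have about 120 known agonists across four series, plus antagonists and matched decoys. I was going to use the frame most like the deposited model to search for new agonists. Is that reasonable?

That frame could screen worse than the structure you began with. Whether coordinates come from a microscope or a crystal, relaxing them around one molecule adapts the site to that kind of molecule. You then throw the molecule away. An end-for-end agonist may have pushed the side chains into an arrangement your other series prefer, so sample the different binding patterns and measure what each site retrieves.

Begin by giving each frame a normalized docking score and a normalized protein-quality score. Sum them equally and carry about 25 forward, regardless of RMSD or that hydrogen bond.

Describe those frames and the deposited model with interaction fingerprints. For each site residue, mark hydrophobic and aromatic contacts, ionic contacts by sign, and strong and weak hydrogen bonds by donor or acceptor role. Calculate pairwise Jaccard distances as 1 − (bits on in both / bits on in either). Cluster hierarchically, cutting at 0.6 and moving the cut until a handful of groups remain.

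Now take the top frame from every group. Simulation habits will tempt you to ignore a cluster of one, but keep it. With spare computing time, include the runners-up in small groups too.

Lock away part of each agonist series. Dock the rest, with the decoys and antagonists, into your chosen frames and the cryo-EM model. Run everything in triplicate and use each compound's best score.

For agonists versus decoys, and again versus antagonists, find the area A under the curve of true-positive rate against the square root of false-positive rate. Compare models on 100 × (A − 1/3)/(2/3), which rewards early hits and puts chance at zero. Also work out each series' recovered fraction in the top 1%, 5% and 10%, dividing by 0.01, 0.05 and 0.10 respectively. This exposes gains owed to a single series.

Finally, select for the chemistry you need, staying with the deposited model if it comes first. The approach has had only narrow testing, on GPCR crystal structures, so use the locked-away agonists to check it for your setup. A winning frame is no proof that its pose occurs in nature.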